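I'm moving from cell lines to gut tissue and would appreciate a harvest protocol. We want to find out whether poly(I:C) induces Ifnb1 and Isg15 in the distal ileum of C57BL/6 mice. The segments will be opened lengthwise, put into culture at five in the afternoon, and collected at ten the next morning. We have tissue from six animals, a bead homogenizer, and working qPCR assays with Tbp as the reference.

Spin down the culture medium from every well and extract the pellet as its own RNA sample, alongside the tissue. Unlike the spent medium you are used to aspirating, this will contain detached villi, complete with epithelium and immune cells. They can be the only place an induction shows. The stripped wall would still give you good RNA and Tbp values, so you could get a convincing false negative.

1. In the afternoon, cut 1-cm lengths and note which have a Peyer's patch. For each animal, set up a poly(I:C) and control pair with patches and another without. Villi from the former can respond more vigorously, so mismatched pairs distort the comparison.
2. In the morning, chill the plate on ice. Take out each length, give it a gentle cold PBS rinse, and save that PBS.
3. Using a wide-bore tip, recover every bit of medium. Rinse the well and add both rinses to the same tube.
4. Centrifuge for five minutes at 4 °C and about 500 × g. Set the supernatant aside for interferon protein assays.
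5. Get lysis buffer onto the pellet right away. If you must wash it first, spin again so you don't lose it.
6. Bead-homogenize the tissue separately. Merging the lysates could bury the increase.
7. Work out ΔCq as target minus Tbp, then fold change as 2^−(treated ΔCq − control ΔCq). Do this per fraction and patch category, with the mouse as your unit of replication.

Do a practice run, because those spin conditions are unvalidated. Look for villi in the pellet under a microscope, and lengthen the spin if the liquid still holds fragments. Compare pellet RNA amount and integrity between arms too, as poly(I:C) might change shedding or cell survival.

Please assay everything, since some stimuli act mainly in the patches themselves. If nothing rises anywhere, sample sooner and test your poly(I:C) on cells known to respond.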